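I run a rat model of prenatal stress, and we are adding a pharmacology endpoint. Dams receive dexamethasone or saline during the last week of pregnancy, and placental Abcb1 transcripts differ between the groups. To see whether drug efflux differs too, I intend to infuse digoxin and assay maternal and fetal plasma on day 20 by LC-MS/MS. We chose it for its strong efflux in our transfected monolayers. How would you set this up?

I would use paclitaxel as the probe. Rats, like mice, have two syncytiotrophoblast layers coupled by gap junctions. In mice, P-glycoprotein sits at the interface between them, and slender drugs with low membrane permeability seem to travel from one cytoplasm to the other without meeting it. Digoxin fits that description, so a real dexamethasone effect could vanish in your ratios. Monolayers lack this arrangement and cannot warn you of it.

The evidence comes from few drugs in mice, and the bypass is not directly proven, so build a rat check into the work.

First, establish the probe's range. Compare steady-state fetal-to-maternal plasma ratios in normal rats and in knockouts or fully inhibited animals, and call the fold difference R. If paclitaxel is unsuitable, try another highly permeable substrate whose minimal projection diameter exceeds the roughly 1.4 nm pore. Do not select by molecular weight.

Second, size the groups around the predicted fold change, R/[1 + a(R − 1)], with a as activity relative to controls. Use your own rat value for R.

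Third, infuse until successive maternal samples agree. The mouse starting point is 3 µg/h subcutaneously for 48 hours, so you will need to find a tolerated rat rate. Expect very low fetal concentrations, and aim for a quantification limit of 0.2 ng/mL.

Fourth, run equilibrium dialysis on maternal and fetal plasma from both treatments. The unbound ratio is the total ratio × fetal free fraction/maternal free fraction. Paclitaxel is heavily bound, so any steroid effect on plasma proteins could masquerade as transport. Keep gestational age identical, since fetal albumin rises quickly.

Finally, measure MDR1A and MDR1B protein in the labyrinth, and see whether inhibition removes the treatment difference. Other transporters may hold the unbound ratio below one, so that alone does not identify P-glycoprotein.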